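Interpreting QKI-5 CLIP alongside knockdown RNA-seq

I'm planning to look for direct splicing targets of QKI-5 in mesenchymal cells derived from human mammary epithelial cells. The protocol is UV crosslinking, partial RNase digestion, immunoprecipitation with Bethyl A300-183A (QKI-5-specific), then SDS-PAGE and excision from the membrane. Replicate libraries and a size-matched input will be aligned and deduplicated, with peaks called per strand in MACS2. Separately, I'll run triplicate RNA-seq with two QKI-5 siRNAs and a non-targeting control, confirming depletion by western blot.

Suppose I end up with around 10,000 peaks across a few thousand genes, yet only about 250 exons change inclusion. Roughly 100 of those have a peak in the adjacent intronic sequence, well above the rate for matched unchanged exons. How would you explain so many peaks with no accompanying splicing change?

The telling detail is that about 40% of responsive exons have an adjacent intronic peak, well above matched controls. That indicates the CLIP captures functional binding, and makes those 100 exons strong candidates for direct regulation.

The surplus of peaks is expected. CLIP records contact, whereas changing splicing usually requires binding within a few hundred nucleotides of an exon whose inclusion is finely balanced. Many QKI-5 sites lie deep in introns, beside robust constitutive exons, or in 3′ UTRs, where they may affect stability or do nothing measurable. Residual protein, redundant factors and limited read depth will hide some further effects. Widespread binding with selective regulation is normal for a splicing factor.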